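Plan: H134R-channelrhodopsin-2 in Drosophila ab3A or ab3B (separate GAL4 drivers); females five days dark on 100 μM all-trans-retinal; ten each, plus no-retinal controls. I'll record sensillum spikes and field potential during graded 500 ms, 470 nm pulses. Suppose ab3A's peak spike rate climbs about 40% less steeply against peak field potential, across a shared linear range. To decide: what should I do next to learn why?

Separate drivers could produce different amounts of functional channelrhodopsin, which would change the response to a given light intensity. Here, however, spikes are plotted against field potential, an approximate readout of the current actually evoked. Lower expression means that more light is needed to reach a given potential, moving points along the curve without changing its slope. Within a shared linear range, expression level is an unlikely explanation for a 40% difference.

Channel location could matter more, because current entering near the soma may drive spikes while contributing little to the sensillum potential. To explain the result, ab3B would need roughly 1.7 times as much effective drive per recorded millivolt through targeting alone. That is possible, but unlikely with the same construct in closely related neurons. Comparing odor-evoked slopes, using ethyl hexanoate for ab3A and 2-heptanone for ab3B at selective doses, would check it.

The difference therefore most likely belongs to the neurons themselves. Both share the same sensillum lymph, and ab3A's larger extracellular spikes suggest a larger cell. More membrane would lower its input resistance, so the same current would produce a similar field potential but less depolarization and fewer spikes.

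The next step is to measure the size of identified ab3A and ab3B neurons, ideally by genetic labeling and serial block-face electron microscopy. Soma and dendritic surface areas can then go into a passive circuit model to test whether geometry predicts a slope ratio near 0.6. The likeliest finding is a larger ab3A. If size falls short, voltage-gated conductances and spike initiation should be examined next.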